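Saturation gaps do not set line width

In human line-scanning MRI at 7T, two vendor saturation slabs leave a line wider than their nominal gap, so reading width from the planning display is unsafe. Set-ups differ: some give about 7–9 mm with a +4 mm gap, while others need overlapping slabs to get that narrow. Closing the gap narrows the line but sacrifices its own signal. Reaching about 4 mm this way loses much of it, judging from unquantified scanner experience.

Measure the profile, because without phase encoding all residual signal across the slice sums into the line. Shim and adjust transmit voltage at the target, then acquire phase-encoded FLASH with and without saturation (0.39 × 0.39 × 3 mm, TE/TR 25/250 ms, 15°). Average ten central profiles and measure full width at half maximum, leakage outside that width and retained centre signal. Start at or slightly above the intended positive gap. For an overly wide line, first try stepping the gap down, entering overlap only while enough centre signal remains.

For a line near 4 mm, use four custom Shinnar–Le Roux bands, which also largely suppress leakage. Place two inner bands 3 mm apart (15 mm thick, time-bandwidth product 19, 7.8 ms, 110°) and add two outer bands (120 mm thick, time-bandwidth product 2.7, 3.8 ms, 120°). Design the pulses with 256 samples, maximum phase, 0.01% passband ripple, 0.1% stopband ripple and root flipping. This requires pulse programming and roughly triples SAR, reaching the limit near a TR of 200 ms. Check SAR and residual fat before disabling phase encoding.

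A slab's transition width scales roughly with its thickness divided by its time-bandwidth product, so broad transitions are a likely explanation for the wide lines. Incomplete saturation from low B1 or T1 recovery could contribute, in which case retuning vendor slabs might help. Measuring the profile is informative whichever cause is right.

Excess width occurs in human gradient-echo imaging on both a Philips 7T set-up, which reaches 7–9 mm without overlap, and a Siemens 7T Terra set-up, which needs overlap. The four-band performance applies to motor cortex on the latter. Elsewhere, treat the recipe as a starting point.

By default, start from a positive gap and set vendor slabs by measured width and centre signal. Reserve four custom bands for lines near 4 mm.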